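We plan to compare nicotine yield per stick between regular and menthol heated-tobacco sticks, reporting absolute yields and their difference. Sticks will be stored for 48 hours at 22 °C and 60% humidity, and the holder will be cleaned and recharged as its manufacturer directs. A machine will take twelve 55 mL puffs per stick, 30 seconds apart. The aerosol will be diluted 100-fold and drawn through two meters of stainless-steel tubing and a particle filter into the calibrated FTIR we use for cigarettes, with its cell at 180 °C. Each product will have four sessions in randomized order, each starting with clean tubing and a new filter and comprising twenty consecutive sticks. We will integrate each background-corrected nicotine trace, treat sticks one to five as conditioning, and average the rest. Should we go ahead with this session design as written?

The design depends on nicotine reaching the cell as completely from these sticks as it did during calibration. Controlled storage, holder maintenance and randomization address moisture, device condition and drift, but none tests that transfer.

Nicotine is semivolatile, and only the cell is described as heated. In two meters of cool steel it can adsorb and later desorb, while any nicotine remaining in droplets is caught by the filter. A cell at 180 °C cannot recover material lost upstream. Hundredfold dilution encourages evaporation, but does not guarantee it or prevent wall adsorption.

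Discarding five sticks would suffice if the only loss were to surface sites that quickly saturate. However, glycerol-rich deposits can accumulate throughout a session and keep absorbing nicotine. Even a flat response from sticks six to twenty could represent a steady fractional loss, and four sessions could reproduce it closely. Background correction could also subtract slowly released nicotine as baseline.

The cigarette calibration does not settle this, because smoke differs in droplet composition and nicotine partitioning. Nor would the error necessarily cancel between products. An equal fractional loss would shrink their absolute difference, while menthol or different humectant levels could alter retention and create a false one.

The design should therefore not proceed as written. The dilution stage, tubing and filter should be heated to about the cell temperature, using suitably rated parts, so that droplets evaporate before filtration. Before the main sessions, FTIR yields for each product should be compared, early and late in a run, with nicotine collected directly at the mouthpiece on a pad with a backup trap and assayed chromatographically. That comparison would also reveal spectral interference from menthol.

An unheated path is likely to underestimate both yields, although the size of the loss and whether it differs between products remain uncertain. Once recovery is demonstrated, the randomized sessions should support both reported quantities.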